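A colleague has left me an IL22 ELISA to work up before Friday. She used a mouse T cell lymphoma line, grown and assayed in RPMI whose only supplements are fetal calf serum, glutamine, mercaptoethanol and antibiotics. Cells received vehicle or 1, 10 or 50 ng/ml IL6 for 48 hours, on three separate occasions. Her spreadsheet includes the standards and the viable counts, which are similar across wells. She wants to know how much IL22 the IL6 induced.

Can I just subtract vehicle? That becomes misleading when lymphocytes are maintained with something like IL7, which can magnify the IL22 response to IL6 while doing little alone. Added TNFα or IL1β would raise the same concern. In those cultures I would want the cells washed and stimulated with and without the supplement.

Her recipe contains none of these, either during growth or in the assay. There is no maintenance cytokine to remove and no earlier IL7 exposure to carry over. The vehicle wells are the right baseline, and the ordinary comparison answers her question.

I will read the concentrations from the standard curve, check that they fall within its range, and average the replicate wells. Within each run, I will subtract the vehicle mean from the mean at each IL6 dose. Then I will plot the three independent differences per dose with their mean and spread. The similar viable counts mean that cell number is unlikely to explain an increase. I can send her the result as IL6-induced IL22 in this line at 48 hours.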